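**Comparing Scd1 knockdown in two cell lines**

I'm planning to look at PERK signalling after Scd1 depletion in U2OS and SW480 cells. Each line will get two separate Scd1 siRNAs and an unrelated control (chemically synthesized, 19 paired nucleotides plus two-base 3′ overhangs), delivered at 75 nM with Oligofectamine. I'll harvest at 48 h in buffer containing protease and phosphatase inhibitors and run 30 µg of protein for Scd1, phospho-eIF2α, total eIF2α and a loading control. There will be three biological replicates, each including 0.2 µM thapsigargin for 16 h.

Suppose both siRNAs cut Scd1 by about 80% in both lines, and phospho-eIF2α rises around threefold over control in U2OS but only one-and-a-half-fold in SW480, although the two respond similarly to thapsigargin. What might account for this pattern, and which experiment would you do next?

Scd1 desaturates fatty acids, so its loss makes ER membranes more saturated, activating PERK. PKR also phosphorylates eIF2α, but needs roughly 30 base pairs of duplex for efficient activation. Yours have 19, and the control shares their format and dose, making PKR an unlikely explanation.

With equal knockdown and similar thapsigargin responses, SW480 probably experiences less lipid stress, perhaps through greater residual desaturase activity, better uptake of serum unsaturated fats or safer storage of saturated ones. I would next repeat the knockdown with and without BSA-bound oleate, measuring phospholipid saturation, PERK activation and phospho-eIF2α. I'd expect a larger saturation shift in U2OS, with oleate suppressing the signalling in both lines.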